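A late count reveals only what has escaped removal. Inject small fibrin clots into the artery serving a rat's brain, and they block vessels within an hour. A day later there may be none, although how they are cleared is unknown. Durable beads injected alongside remain, so counting at that point favours whichever particle persists.

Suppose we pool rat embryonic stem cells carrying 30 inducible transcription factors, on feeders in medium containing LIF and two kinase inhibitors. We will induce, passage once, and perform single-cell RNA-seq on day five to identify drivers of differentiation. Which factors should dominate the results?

Here too a mixture is examined long after the starting event, so its least persistent members will be underrepresented.

- The clots are like strongly differentiating cells.
- The beads are like cells that remain pluripotent, except that these multiply, widening the gap.
- Clearance is like death and dilution during culture.

Weak factors may therefore dominate while strong ones go unscored.

In mouse embryonic stem cells in serum plus LIF, potent factors act within 12–24 hours and their cells then dwindle, making 24 hours the right first harvest. Rat cells in this medium need a check. Induce known strong and weak factors separately, track markers, counts and death at 12, 24, 48 and 72 hours, and harvest the screen at the earliest clear response.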